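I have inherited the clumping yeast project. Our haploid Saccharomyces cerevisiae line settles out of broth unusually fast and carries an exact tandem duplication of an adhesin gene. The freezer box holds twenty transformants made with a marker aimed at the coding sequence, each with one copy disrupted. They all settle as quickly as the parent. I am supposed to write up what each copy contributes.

Before writing "redundant," I need to know whether I have two kinds of mutant or one kind twenty times. Matching sequences do not guarantee matching recovery, and the copy responsible for clumping could be intact throughout the box. I will run PCR across each insertion site, anchoring outside the duplication for the first copy and across the junction for the second. If both classes appear, I can compare their settling. If one is absent, that copy remains untested. A reporter fused to its upstream region could implicate it, although establishing necessity would still take its knockout.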